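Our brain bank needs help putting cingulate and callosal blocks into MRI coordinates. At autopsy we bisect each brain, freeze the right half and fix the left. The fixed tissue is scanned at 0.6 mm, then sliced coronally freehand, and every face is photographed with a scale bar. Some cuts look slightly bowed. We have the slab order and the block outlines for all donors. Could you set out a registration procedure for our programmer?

The usual first choice is to model each face as one gently curved surface, and that is right for your material. It falls short in whole brains when the fissure changes width and the hemispheres apparently slide past each other, putting the two sides of a cut at different MRI depths. You scan and slice only the left half, so there is no second hemisphere to shift and nothing to blend.

1. Draw one 3D mask around the scanned tissue. Convert each photograph to grayscale and resample it to 0.6 mm.
2. Compute modality independent neighborhood descriptors, which record how each pixel resembles its eight neighbors, in the photograph and resampled MRI. Minimize their summed Euclidean distance with a bounded optimizer that needs no gradients.
3. Starting from the position implied by slab order, explore rigid poses over roughly 20 mm of depth and 30° around each axis. Take the most promising through successively finer resolutions.
4. Estimate a 3D affine transformation from the best pose.
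5. Spread about 32 control points evenly over the face and fit their in-plane movements, interpolating with Gaussian radial basis functions.
6. Refit those points with depth and both in-plane directions free at once. Your bowed cuts need this, since stretching within a plane cannot recover anatomy lying outside it. Leave room for about 7 mm of depth movement, and check whether any points reach the bound.
7. After each stage, view the photographed gray-white outline on the MRI. A different gyral pattern points to a depth error. Review fits whose Jacobian shows folding or local size changes far beyond about 10%.

Send the block outlines through the resulting transformation. Accuracy on real photographs has mostly been assessed by eye, so have someone mark independent landmarks, including some near the cingulate, and measure the error there.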